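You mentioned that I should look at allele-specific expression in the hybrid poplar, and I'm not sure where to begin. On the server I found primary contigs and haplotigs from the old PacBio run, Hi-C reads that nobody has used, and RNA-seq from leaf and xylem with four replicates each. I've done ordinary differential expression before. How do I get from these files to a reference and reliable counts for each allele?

I'd build a phased diploid reference, map the RNA-seq to both haplotypes together, and compare alleles within each sample. First confirm that the RNA and Hi-C came from the same clone as the PacBio data.

Start with BUSCO and contig sizes, expecting roughly 400 to 500 Mb per haplotype. In a hybrid, divergent alleles often both land among the primary contigs, so if that set is oversized and heavily duplicated, reassign them with purge_dups, keeping them as haplotigs. Polish both sets together if that hasn't been done. Then run FALCON-Phase with the Hi-C to correct phase switches between blocks, scaffold with YaHS, and run its second phasing round on the scaffolds. Assign each chromosome copy to a parental species using public reads or assemblies, which also exposes remaining switches. If the old reads turn out to be HiFi, reassemble with hifiasm in Hi-C mode instead.

FALCON-Phase trims haplotigs to their aligned span, which can discard alleles where haplotypes differ structurally. Before scaffolding, compare total minced length with the input, allowing for unplaced haplotigs. If much is lost, edit the placement script to report each haplotig's start as zero and end as its full length, then rerun. With genomic short reads, confirm retention in Merqury. Retained ends may still be misplaced or misphased, so check candidate genes there against long reads.

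Transfer the Populus trichocarpa annotation to each haplotype with Liftoff and keep one-to-one syntenic pairs. Index both transcript sets together in Salmon, using --keepDuplicates so that identical alleles aren't silently dropped, and quantify with about 30 bootstraps. Exclude pairs with no distinguishing variants (some are just primary sequence copied where a haplotig is lacking), and require around 20 allele-informative reads in most replicates.

Testing will feel familiar. In DESeq2, give each library two columns, one per allele, and use the design ~ sample + allele for each tissue. Set size factors to 1, since both alleles share a library. Alternatively, SEESAW in the fishpond package uses the bootstraps to handle uncertain allele assignments, which helps when alleles are very similar.

If phasing goes badly, or you only need to know which genes are imbalanced, call heterozygous SNPs from genomic reads against the purged primaries, align with STAR using WASP filtering, and count with ASEReadCounter.

Before trusting either route, check that allele ratios centre on 50:50, ideally in genomic reads too. Genes expressing only one allele deserve a look in IGV, because assembly or annotation errors often cause that.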